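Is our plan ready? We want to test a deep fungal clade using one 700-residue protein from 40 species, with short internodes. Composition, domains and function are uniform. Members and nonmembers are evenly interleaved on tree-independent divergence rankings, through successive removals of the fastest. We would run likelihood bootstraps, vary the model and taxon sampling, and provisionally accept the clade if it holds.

The thing to ask of any such score is whether your favoured group has more of something else that raises it. In brain MRI, for example, an effect of fibre spread can be misread because regions with spreading fibres also tend to have less myelin.

In deep protein trees, the suspect is slow evolution. Faster lineages attract each other, probably leaving the least diverged in a well-supported group held together by ancestral residues. But that requires the members to be slower than the rest. Yours are scattered through the ranking, and stay scattered once the extremes that could mask a pattern are gone. Sorting by divergence would not assemble your clade.

So yes, run the bootstraps and the model and sampling checks as written, and accept the clade provisionally if it survives.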